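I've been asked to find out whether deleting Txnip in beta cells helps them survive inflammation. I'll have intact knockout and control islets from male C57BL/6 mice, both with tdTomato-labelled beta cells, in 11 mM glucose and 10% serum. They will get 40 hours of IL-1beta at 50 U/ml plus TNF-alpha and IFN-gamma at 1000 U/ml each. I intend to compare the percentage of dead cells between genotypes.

That percentage won't isolate the knockout's effect on beta cells. This cocktail kills around half of control islet cells, including non-beta cells, whose deaths could obscure a real rescue. I need living beta and non-beta cells counted separately by flow, with a viability dye, counting beads and shed cells included. Dying beta cells lose tdTomato, so I can't classify the dead ones. For each population, I'll divide the living count after cytokines by that genotype's vehicle count. I'll call the knockout protective only if its beta-cell survival ratio is higher.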